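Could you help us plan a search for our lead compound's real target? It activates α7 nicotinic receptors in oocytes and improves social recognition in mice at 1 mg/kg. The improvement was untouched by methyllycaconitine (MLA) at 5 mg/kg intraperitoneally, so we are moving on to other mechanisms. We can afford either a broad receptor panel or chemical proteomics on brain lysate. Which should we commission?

Hold off on both, because α7 is still your leading candidate. Injected MLA may cover only about a sixth of brain α7 sites at twice your dose. Competitive blockade of a fraction f multiplies the agonist requirement by 1/(1 − f), so you may have shifted it just 1.2-fold. Experience with MLA is mixed, so settle this in your own mice.

First, find a blocker dose that nearly saturates the brain receptors, starting with subcutaneous NS-6740 at 10 mg/kg. Using about four spare mice per dose on your behavioral schedule, measure specific α7 radioligand binding in forebrain. Fractional occupancy is one minus the treated-to-vehicle ratio.

Next, confirm that NS-6740 suppresses your lead's oocyte currents, and check any other known targets, particularly 5-HT3A.

Then give it ten minutes before your lowest reliable dose. It should block a known α7 agonist while leaving recognition and exploration unchanged by itself.

If the benefit disappears, pursue α7. If it survives verified blockade, fund the search, ideally after a knockout check, since NS-6740 may spare non-channel signaling.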